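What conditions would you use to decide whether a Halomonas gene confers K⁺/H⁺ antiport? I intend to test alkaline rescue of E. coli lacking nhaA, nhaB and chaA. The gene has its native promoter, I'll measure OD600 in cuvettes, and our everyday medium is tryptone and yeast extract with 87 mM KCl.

You'll be inferring one activity from a downstream effect, and effects can persist when another mechanism takes over. Fly neurons that have almost stopped spiking can still show normal axonal calcium signals, probably because slower voltage changes let calcium in.

Similarly, your host grows at pH 8.0 without any cloned antiporter if given extra potassium, which probably enables its surviving transporters. Your gene's contribution would look small. Raising the pH to 8.5 risks stopping true positives along with the control.

Make the medium without added KCl or NaCl, buffer it at pH 8.0 with 100 mM HEPES–Tris, and read after 24 hours at 37 °C. Check that all strains grow at pH 7.0. At pH 8.0, require rescue by a known K⁺/H⁺ antiporter, and none by empty vector or a Na⁺(Li⁺)-only antiporter.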